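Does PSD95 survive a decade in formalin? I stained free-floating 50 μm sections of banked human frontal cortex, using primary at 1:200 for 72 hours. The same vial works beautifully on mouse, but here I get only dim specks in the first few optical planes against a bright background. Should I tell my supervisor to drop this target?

Dropping it now could mistake poor antibody access for a destroyed epitope. Long-fixed brain often needs another helping of primary, without retrieval or clearing.

Put new sections in buffered saline under ultraviolet light for 18–24 hours to lower autofluorescence. Stain for 72 hours at 4 °C, then swap in fresh primary, still at 1:200, for 72 more. Try a third round before changing antibodies. At 100 μm, start with three primary and two secondary rounds. Support is largely qualitative, so check that puncta appear throughout a stack and are absent without primary.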